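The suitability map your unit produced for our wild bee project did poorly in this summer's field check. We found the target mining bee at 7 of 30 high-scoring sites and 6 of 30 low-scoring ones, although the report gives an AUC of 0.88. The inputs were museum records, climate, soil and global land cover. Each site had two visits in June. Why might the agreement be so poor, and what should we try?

Most likely our map captured the bee's broad range and where collectors worked, but missed what makes an individual site usable. The AUC measured how well it separated museum records from background locations, which can flatter a model. Your 23% against 20% gives no support for using it to choose sites, although a sample this size could hide a modest difference.

I would consider these causes, likeliest first:

1. The layers miss nesting and food resources. Mining bees often depend on small patches of bare, sunny ground and particular flowers, which global land cover cannot see. Score these at your 60 sites, and if they separate the finds from the blanks, add local habitat data or aerial imagery.
2. The AUC was inflated by clustered, biased collecting. We should refit with other bee records as the background and test on held-out spatial blocks. A fall towards 0.5 or 0.6 would show that the original score was optimistic.
3. The records are old or vaguely located, so they were matched to the wrong habitat. We should try only those from the last 20 to 30 years with precision matching the grid.
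4. The visits missed bees. Many mining bees peak in April or May, and others in late summer, so compare your dates with those on the specimens. Poor detection alone would usually lower both counts, but could erase the contrast if warmer, high-scoring sites had finished earlier. If June is marginal, this becomes the first thing to fix.

Start with the dates and your visit sheets, as that costs nothing. If most of the 13 positive sites yielded the bee on only one visit, many blanks may be occupied too.

Next season, make three or four visits at peak flight in warm, calm weather, with identifications verified. Keep this summer's results as a test for the revised model. If it still fails, use the map only to outline the range, and select sites by forage and nesting ground.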